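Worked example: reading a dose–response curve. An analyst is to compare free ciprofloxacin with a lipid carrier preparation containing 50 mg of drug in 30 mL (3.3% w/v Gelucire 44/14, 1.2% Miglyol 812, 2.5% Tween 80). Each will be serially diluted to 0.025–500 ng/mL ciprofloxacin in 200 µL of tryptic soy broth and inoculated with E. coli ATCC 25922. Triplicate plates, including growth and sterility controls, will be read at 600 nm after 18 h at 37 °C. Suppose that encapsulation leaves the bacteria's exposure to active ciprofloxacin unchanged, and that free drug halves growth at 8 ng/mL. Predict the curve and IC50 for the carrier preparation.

The thing to check is whether the carrier itself affects the reading, since lipid droplets scatter light at 600 nm and could be mistaken for growth. Your stock contains about 1.67 mg/mL ciprofloxacin and 70 mg/mL total excipient, a ratio of 42 to 1. The top well, at 500 ng/mL drug, therefore holds about 21 µg/mL excipient, and the 8 ng/mL well only about 0.34 µg/mL. Even the top concentration should add roughly a hundredth or two of an absorbance unit at most, against several tenths or more for full growth. Near the midpoint, scattering will be negligible.

The surfactants could in principle alter growth or membrane permeability, but E. coli tolerates these nonionic materials at far higher concentrations, and you have stipulated unchanged exposure to active drug.

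You should therefore see a carrier curve that essentially overlies the free drug curve, with an IC50 of about 8 ng/mL as ciprofloxacin. Expect full growth at the lowest concentrations, a steep fall around 8 ng/mL, and readings near the sterile blank from roughly a few tens of ng/mL up to 500 ng/mL.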